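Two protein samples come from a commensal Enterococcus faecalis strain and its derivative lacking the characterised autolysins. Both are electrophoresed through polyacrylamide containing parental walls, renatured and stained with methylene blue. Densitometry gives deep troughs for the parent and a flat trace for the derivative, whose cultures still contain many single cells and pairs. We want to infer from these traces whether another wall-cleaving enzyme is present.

Begin with the signal. Dye reports retained wall, so a trough requires fragments to leave.

As a rough model, let a fragment have n attachments, each cut independently with probability p. Its chance of release is p raised to the power n. When p approaches one, clearing occurs readily. When p is small, every additional attachment sharply reduces release, so a flat trace does not imply that p is zero.

It follows that we should lower n while preserving p. Deleting ponA, pbpF and pbpZ reduces cross-linking and hence n. Doing so in the same background best preserves the features the enzyme recognises, whereas changing strains may lower p. Removing wall polymers can raise p or drive it to zero, so both states need testing.

We therefore wash and autoclave exponential cells of that triple mutant, strip half with trichloroacetic acid, rewash, and cast separate gels at about 0.2% w/v. Renaturing for 72 hours lets cuts accumulate.

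The model is illustrative, and the real gain is unquantified. Identically treated parental cells test the prediction. An enzyme that never refolds remains invisible at any n.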